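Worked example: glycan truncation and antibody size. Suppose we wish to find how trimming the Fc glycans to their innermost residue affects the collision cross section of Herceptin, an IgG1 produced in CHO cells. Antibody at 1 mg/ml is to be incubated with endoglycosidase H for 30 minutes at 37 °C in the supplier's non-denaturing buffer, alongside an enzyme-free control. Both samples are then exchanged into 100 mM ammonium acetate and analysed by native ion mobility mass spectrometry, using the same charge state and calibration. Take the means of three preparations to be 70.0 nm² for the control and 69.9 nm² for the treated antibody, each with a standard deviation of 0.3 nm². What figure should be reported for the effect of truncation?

No figure for the effect of truncation can be reported, because most of the treated antibody will not have been truncated.

The subtraction gives −0.1 nm², with a standard error of about 0.25 nm², which looks like evidence that trimming leaves the size unchanged. That reading requires the enzyme to have cut most of the glycans, so we must ask how much it would leave behind. Endoglycosidase H cleaves high-mannose and some hybrid N-glycans, but not complex ones. Herceptin made in CHO cells carries mainly core-fucosylated, complex biantennary glycans, such as G0F and G1F, with high-mannose forms typically making up only a few percent. Roughly nine tenths or more of the glycans will therefore remain, and neither more enzyme nor a longer incubation will help.

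The two samples are essentially the same glycosylated antibody. Their cross sections would agree whether or not true truncation changes the conformation.

To answer the question, repeat the digestion with EndoS2, which cleaves both complex and high-mannose Fc glycans on folded IgG, leaving the innermost GlcNAc and any attached fucose. Confirm the reaction from the intact mass, which should fall by roughly 2.2–2.5 kDa for the main glycoforms when both heavy chains are trimmed. The existing spectra should show that the main peaks did not move after endoglycosidase H. Once the mass loss is confirmed, compare cross sections at the same charge state and report that difference with its uncertainty.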